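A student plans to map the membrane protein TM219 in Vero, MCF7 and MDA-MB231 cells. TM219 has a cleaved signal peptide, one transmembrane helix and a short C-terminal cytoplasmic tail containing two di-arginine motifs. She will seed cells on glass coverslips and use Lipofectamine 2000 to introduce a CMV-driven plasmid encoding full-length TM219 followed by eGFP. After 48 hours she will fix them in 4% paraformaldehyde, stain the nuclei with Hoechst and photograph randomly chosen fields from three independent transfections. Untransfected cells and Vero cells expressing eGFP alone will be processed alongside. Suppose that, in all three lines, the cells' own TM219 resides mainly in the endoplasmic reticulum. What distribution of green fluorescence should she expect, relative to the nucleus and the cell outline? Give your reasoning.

A newly made TM219 chain is directed to the endoplasmic reticulum (ER) by its signal peptide before eGFP has even been translated. The signal is cleaved, the helix anchors in the membrane, and the tail and eGFP remain in the cytosol, where the fluorophore matures over tens of minutes. Molecules that escape towards the Golgi can be recognised through their di-arginine motifs and returned by COPI.

The tag could conceivably obstruct that retrieval. However, di-arginine motifs work at internal positions, unlike di-lysine signals, which need a free C-terminus. Both would have to be substantially hidden, and a separately folding eGFP is unlikely to do that.

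Over 48 hours of CMV-driven expression, the molecule also gains many competitors for retrieval. The brightest cells may therefore show some Golgi or surface signal, or ER clumps, but changing the overall picture would require saturation in most expressing cells, which is unlikely across the usual wide range of expression. A brief rinse leaves little time for redistribution, and paraformaldehyde then immobilises the protein within minutes.

In all three lines, she should expect a lace-like cytoplasmic ER network, brightest around the nucleus and thinning towards the periphery, often with a fine ring marking the nuclear envelope. The Hoechst-stained interior should be dark in green, and the cell edge should lack a continuous bright outline. Tubules will be clearest in flat Vero cells. Free eGFP should fill both nucleus and cytoplasm, while untransfected cells show only faint autofluorescence.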